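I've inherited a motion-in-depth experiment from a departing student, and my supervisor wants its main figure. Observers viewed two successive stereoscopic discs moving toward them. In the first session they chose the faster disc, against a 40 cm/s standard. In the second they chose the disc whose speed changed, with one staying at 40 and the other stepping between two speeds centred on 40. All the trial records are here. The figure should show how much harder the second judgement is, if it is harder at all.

I should plot (v_end − 40)/40 for session two, alongside (v_test − 40)/40 for session one. Both will come from fits read at 75% correct, in cm/s throughout.

My reason is that the steady disc sits halfway up the step. Anyone comparing just the beginnings or just the endings has half the step to work with. Quoting all of it would double that person's threshold, and would still multiply it by about 1.4 for an equally sensitive person comparing the changes. Putting the low initial speed in the denominator would widen the false gap. I'll keep the full step for a clearly labelled second panel.

For the caption, I'll calculate each observer's ratio of rescored to ordinary threshold and give a confidence interval for the group. Endpoint comparison predicts 1, and change comparison predicts 0.71, so "harder" needs a ratio reliably above 1. A wide interval spanning 1 leaves the matter open.

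Session one needs a check too. If it includes equal-speed trials with unequal durations, I'll run a binomial test against 50%. Favouring the longer trip suggests reliance on distance, and avoiding it suggests duration.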